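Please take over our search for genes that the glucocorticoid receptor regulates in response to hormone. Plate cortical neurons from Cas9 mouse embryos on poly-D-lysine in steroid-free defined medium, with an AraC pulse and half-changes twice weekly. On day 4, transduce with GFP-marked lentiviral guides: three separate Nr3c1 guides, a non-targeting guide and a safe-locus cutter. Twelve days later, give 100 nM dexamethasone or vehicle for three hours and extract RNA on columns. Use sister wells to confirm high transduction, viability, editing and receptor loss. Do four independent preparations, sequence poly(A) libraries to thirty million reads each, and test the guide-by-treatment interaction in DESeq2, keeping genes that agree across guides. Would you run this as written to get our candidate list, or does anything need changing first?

What matters most here is whether the edited and control neurons differ in their hormone response for reasons other than losing the receptor. Cas9 cutting and lentiviral infection can both alter transcription, but the safe-locus guide shares both exposures, and the non-targeting guide shows what cutting adds. An off-target effect is unlikely to recur with three separate Nr3c1 guides.

Twelve days without the receptor could also change the starting state of the cells. That would be a serious concern with a supplement containing corticosterone, because only the controls would experience chronic signalling through it. Your medium is steroid-free, however, and each guide has its own vehicle comparison, so the interaction separates remaining baseline shifts from the acute response. Dexamethasone at 100 nM may engage the mineralocorticoid receptor to some extent, but that receptor remains in both groups, and responses that depend on it alone should largely subtract out.

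Incomplete knockout is plausible in neurons, which cannot dilute existing protein by dividing. Twelve days should allow ample turnover, though, and you check protein loss as well as transduction and editing. A minority of unedited cells would mostly weaken true interactions instead of creating false ones. Surviving astrocytes could contribute some responsive genes, but AraC limits their numbers, and all guides are applied to the same preparations. Those genes would still be receptor-dependent responses in these cultures.

Three hours is long enough for some secondary transcription, so the list will not consist solely of genes that the receptor binds directly, and it will miss some late responses. Neither undermines a search for hormone-regulated candidates. Poly(A) libraries at thirty million reads should capture most reasonably expressed genes that respond in this window.

I would run it as written. I am fairly confident that the risk of a misleading list is low, because the design already addresses the credible alternative explanations, and the main remaining risk is missing weak responders.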